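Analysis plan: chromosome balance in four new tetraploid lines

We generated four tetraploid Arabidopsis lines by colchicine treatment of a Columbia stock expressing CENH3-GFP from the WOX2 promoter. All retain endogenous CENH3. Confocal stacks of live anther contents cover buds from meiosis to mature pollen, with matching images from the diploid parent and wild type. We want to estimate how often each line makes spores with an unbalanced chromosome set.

Eligibility will be decided before counting. Only enlarged, vacuolate, late uninucleate spores qualify, because their single nucleus is both labeled and decondensed. Pooling all buds would create false losses: younger cells lack reporter signal and typically show one autofluorescent green dot until the mid-uninucleate stage. Older cells introduce mitotic doublets, diffuse labeling and condensed nuclei.

Because experience elsewhere is mixed, the analyst will first verify, at matched settings, that eligible wild-type spores are free of the dot and diploid reporter spores have distinct nuclear signals.

For each line, we will count through entire nuclei in three replicates of 100 or more spores, flagging oversized or very bright dots as probable mergers. Histograms should peak at five for the parent and ten for the tetraploids.

We will report counts above and below ten separately. Higher counts support chromosome gain. Lower counts combine true loss with undercounting, which affects roughly one spore in seven even in diploids. Any claim of loss will require meiosis II spreads and inspection of tetrads for micronuclei.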